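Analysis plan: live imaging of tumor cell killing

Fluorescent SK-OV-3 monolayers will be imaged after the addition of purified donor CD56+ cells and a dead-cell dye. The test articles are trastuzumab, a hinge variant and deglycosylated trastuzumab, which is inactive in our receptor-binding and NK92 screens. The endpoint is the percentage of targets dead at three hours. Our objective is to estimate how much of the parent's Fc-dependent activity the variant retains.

All three antibodies will be titrated at matched concentrations up to 1 µg/ml. Net killing will equal percent dead with antibody minus percent dead in the same donor's antibody-free coculture.

The deglycosylated antibody will be analyzed as a low-potency test article and will not be subtracted. Because primary effectors are much more sensitive than NK92 cells, it may produce around two-fifths of parental killing at the top dose, and subtraction would erase real activity. That estimate may not transfer to our system, so we will report its top-dose killing and its concentration shift at equal killing.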